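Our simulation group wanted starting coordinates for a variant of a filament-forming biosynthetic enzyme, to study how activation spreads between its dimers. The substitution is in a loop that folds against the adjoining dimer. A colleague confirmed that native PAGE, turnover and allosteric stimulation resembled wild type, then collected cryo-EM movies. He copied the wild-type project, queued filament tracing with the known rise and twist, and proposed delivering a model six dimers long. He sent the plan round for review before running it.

Reusing the helical workflow after normal biochemistry is customary, but it assumes filaments that none of these assays has demonstrated. Unless catalysis requires polymerization, free dimers can account for both turnover and stimulation, and gel oligomers need not correspond to long polymers in ice. With this loop altered, the movies could contain almost only dimers. Tracing would collect rare filaments or false picks, and imposed symmetry could make the map look plausible. The simulators might then study an assembly that the variant seldom forms under these conditions.

He should begin by marking the residue on the filament structure. If it shifts on assembly or supports a backbone contact, it counts as interface. He should then measure unfolding beside wild type, adding a nonpolymerizing control if one exists, and take ΔTm as variant minus wild type. If heat relieves autoinhibition, he should also compare half-activation temperatures after preheating. Decreases would reinforce the concern, though they could reflect a destabilized domain.

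The essential revision is to replace the first picking job. He should pick blobs of dimer size, extract them in boxes 1.5–2 times the dimer's longest dimension, and add a larger pick for two joined dimers. Helical symmetry should stay off. Tracing belongs in the plan only once raw images or reference-free classes show filaments.

If none appear, he needs wild-type grids made at the same concentration and in the same buffer before blaming the substitution. A dilution series or mass photometry would help distinguish weak binding from damage on the grid. Because the simulations concern activation, he should also test solubility with activator and screen that condition independently.

The coordinates he delivers should represent whichever species he finds. Support for this caution is preliminary, and interface changes sometimes leave filaments intact, so the simulation group should wait for the classes before building its system.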